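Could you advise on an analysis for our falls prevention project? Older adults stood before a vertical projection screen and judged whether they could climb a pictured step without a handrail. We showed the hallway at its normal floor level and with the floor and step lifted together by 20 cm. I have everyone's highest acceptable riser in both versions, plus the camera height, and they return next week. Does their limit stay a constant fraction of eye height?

Your lifted floor may pull perceived eye level upward, and that level may already lie far from the vanishing point. Subtracting 20 cm could therefore mislead you.

Reshow both hallways with unchanged posture and viewing geometry. Have everyone set a line to their apparent eye level eight times per hallway, alternating top and bottom starts. Calculate subjective eye height as H = hD/d, where h is the mean on-screen height above that step's base, D its simulated distance and d the screen distance. Report riser/H beside the geometric ratio. Subjective scaling remains unproven, so compare both within participants, with confidence intervals.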